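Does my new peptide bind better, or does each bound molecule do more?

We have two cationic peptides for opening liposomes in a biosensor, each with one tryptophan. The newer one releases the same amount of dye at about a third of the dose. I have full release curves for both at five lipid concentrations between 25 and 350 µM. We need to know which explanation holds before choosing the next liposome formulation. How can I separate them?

The usual approach fits equally effective doses against lipid to separate affinity from activity, but both outputs then come from leakage and are only apparent. Even good fits can give partition coefficients severalfold above tryptophan estimates. The evidence is limited, and you cannot assume that any bias cancels between your peptides.

Measure each one's binding independently. Mix it with dye-free liposomes across the assay's peptide and lipid concentrations, under identical buffer, temperature and timing. One condition is insufficient because partitioning can strengthen and then weaken with either concentration.

Take blank-corrected emission spectra, stirring and exciting at 280 nm. Fit two log-normal bands: an adjustable, blue-shifted bound band, and a free band whose position and width come from that peptide's buffer-only standard. Multiply the standard's concentration by the free-amplitude ratio, sample over standard, to obtain free peptide. Bound peptide per lipid is (total − free)/lipid.

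Now replot release against that quantity. Overlapping curves point to better binding. If the newer peptide releases more at equal loading, each bound molecule does more.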